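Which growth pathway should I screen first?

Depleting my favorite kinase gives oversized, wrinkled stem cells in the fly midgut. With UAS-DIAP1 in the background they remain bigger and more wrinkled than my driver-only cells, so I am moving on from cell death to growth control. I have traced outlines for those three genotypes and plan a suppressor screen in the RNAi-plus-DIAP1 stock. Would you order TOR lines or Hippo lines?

Best answer: Cross your driver to DIAP1 alone before ordering either. DIAP1 can itself enlarge midgut stem cells, and large cells are more wrinkled in any background, so you might end up screening for suppressors of DIAP1's effect. Image all four genotypes at one age, treating guts as replicates. Screen on size only if RNAi plus DIAP1 exceeds DIAP1 alone, since a tie leaves the role of apoptosis unresolved. Screen on wrinkling only if form factor (4π × area/perimeter²) is lower than in DIAP1-only cells of similar area and elongation.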